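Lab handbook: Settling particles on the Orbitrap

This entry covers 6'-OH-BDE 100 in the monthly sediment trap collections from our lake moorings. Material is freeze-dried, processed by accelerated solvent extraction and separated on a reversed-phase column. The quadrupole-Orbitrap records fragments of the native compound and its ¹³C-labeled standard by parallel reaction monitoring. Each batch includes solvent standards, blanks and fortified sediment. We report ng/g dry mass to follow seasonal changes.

Always total the parent peak and its slightly earlier product in each channel before taking the native-to-label ratio. Both forms of the compound transform into an unidentified OH-pentaBDE, especially during accelerated solvent extraction. Measuring the parent alone discards that signal and can turn a low month into a nondetect.

1. Add label before extracting, so that it undergoes conversion and losses alongside the analyte. Record its amount, M, in ng and the dry sample mass, W, in g.
2. View fortified sediment beside a solvent standard, and record the product's offset and area fraction in both channels. Standards understate conversion, and its extent has no established value.
3. Set windows that hold both peaks with room for observed drift. Find the pair afresh in each labeled trace, because matrix alters retention.
4. Keep only native peaks that coincide with labeled ones and give the confirming fragment, since other OH-pentaBDEs have the same exact mass. Always examine the product position, because the parent may be undetectable.
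5. Compute R as total native area divided by total labeled area, using both peaks. Treat standards, blanks and samples identically so that their ratios are comparable.
6. Regress the standards' R on their native/labeled concentration ratio to get slope a and intercept b. Report C = [(R − b)/a] × M/W. Use totals for recoveries too, or conversion will be counted as loss.
7. Compare the product fraction between channels. A difference can reveal unequal conversion, standard impurity or a hidden isomer. Flag results resting solely on product, whose response is only assumed to resemble the parent's.
8. List native spike and label recoveries with each batch, because correction can be incomplete and sediment values may remain nearly a factor of two low.

Do not extend this treatment to another congener or extraction technique unless extracted spikes show the same conversion.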